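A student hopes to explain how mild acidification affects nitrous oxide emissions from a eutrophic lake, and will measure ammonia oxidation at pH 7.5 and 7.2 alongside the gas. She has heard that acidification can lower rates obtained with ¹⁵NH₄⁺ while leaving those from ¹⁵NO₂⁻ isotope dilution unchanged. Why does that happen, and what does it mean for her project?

**1. Why do the methods disagree?**

The cause has not been established. The disagreement itself is real in at least one lake dominated by bacterial ammonia oxidizers, where rates based on initial ammonium labeling fall by 10–15%. Unlabeled ammonium might dilute the tracer more in acidified bottles. Alternatively, oxidation might really slow a little, with the nitrite method hiding this because it counts all new unlabeled nitrite, including any from nitrate reduction.

**2. What should she measure to check her own rates?**

She needs ammonium concentration and ¹⁵N fraction when each treatment begins and ends. She can then try rescaling each rate by the initial fraction over the estimated mean fraction. Extra replicates are no substitute, since each would carry the same dilution bias.

**3. When can slower oxidation become part of her explanation for the emissions?**

It can once the decrease survives recalculation and appears again in freshly sampled water. If rescaling removes it, she should present the corrected rates and leave inhibition out of her account of the nitrous oxide.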